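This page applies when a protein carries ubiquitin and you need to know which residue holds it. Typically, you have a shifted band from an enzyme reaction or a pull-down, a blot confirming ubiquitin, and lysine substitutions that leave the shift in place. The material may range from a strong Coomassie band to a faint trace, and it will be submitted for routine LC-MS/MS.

1. Keep DTT and mercaptoethanol out of every buffer, because they cleave thioesters. Without them, abundant cysteine-linked and serine-linked conjugates can remain identifiable after boiling and in-gel digestion.
2. Check this locally, since the evidence is limited. Charge an E2 and its active-site serine mutant with E1, ubiquitin and magnesium ATP (30 minutes, 37 °C, pH 7.5). Include controls lacking ATP.
3. Denature scarce samples in SDS at room temperature, because heating can release esters.
4. Digest sample and standard bands overnight with trypsin in 50 mM ammonium bicarbonate. Skip iodoacetamide, which can mimic diglycine.
5. Allow 114.0429 Da on lysine, cysteine, serine and threonine, since default searches miss the last three. Demand accurate mass, localising fragments and a blank control.
6. Troubleshoot if the standards fail. If only the unknown fails, consider Arg-C Ultra plus Lys-C (3 hours, pH 5, 37 °C), because long alkaline incubations hydrolyse esters. Diglycine recovery this way is untested, so compare digests on the standards.
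7. Report missing sites as undetected, because good standards cannot prove absence.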